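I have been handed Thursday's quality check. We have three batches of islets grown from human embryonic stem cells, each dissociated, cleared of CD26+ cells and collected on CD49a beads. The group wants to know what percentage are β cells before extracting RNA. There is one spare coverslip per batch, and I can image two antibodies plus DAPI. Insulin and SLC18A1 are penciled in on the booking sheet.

My second antibody matters most. δ cells can follow β cells onto CD49a beads, perhaps making up a sixth of the catch, and SLC18A1 would leave them unidentified while we credited their RNA to β cells. I will use insulin with somatostatin instead, plate sparsely and score several hundred cells per batch. Insulin-only cells over all nuclei will estimate β purity, and somatostatin-only cells over all nuclei will give δ carryover. Findings differ between labs, so I need these counts to learn whether it happens here.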